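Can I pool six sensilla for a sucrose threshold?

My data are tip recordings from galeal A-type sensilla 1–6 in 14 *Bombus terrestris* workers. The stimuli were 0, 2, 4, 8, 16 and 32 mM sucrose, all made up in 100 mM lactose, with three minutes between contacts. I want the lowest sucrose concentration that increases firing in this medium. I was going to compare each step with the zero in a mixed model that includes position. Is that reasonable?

Yes, you can keep all six.

Pooling causes trouble when the reference is plain water. Sensilla 4–6, counted from the tip, fire more to water than 1–3 do, and sorting cannot separate that activity from the main sugar neuron's. Adding solute suppresses it, so the blank contains background spikes that the test solutions partly lack. An additive position term cannot fix that, and in such a series you would use only 1–3.

However, every one of your stimuli, including the zero, contains 100 mM lactose. Lactose does not stimulate the sugar neuron, and it shuts down water firing above roughly 10 mM. That background is already off in your reference and stays off throughout the series, so there is no falling baseline to hide a sucrose response.

Fit `spikes ~ concentration + position + (1|bee) + (1|bee:hair)`, with both predictors as factors, and check residuals to choose the error distribution. Compare each concentration with zero sucrose, correcting for the five comparisons. Report the lowest significant increase and the step below, describing the result as the threshold of these sensilla in 100 mM lactose.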